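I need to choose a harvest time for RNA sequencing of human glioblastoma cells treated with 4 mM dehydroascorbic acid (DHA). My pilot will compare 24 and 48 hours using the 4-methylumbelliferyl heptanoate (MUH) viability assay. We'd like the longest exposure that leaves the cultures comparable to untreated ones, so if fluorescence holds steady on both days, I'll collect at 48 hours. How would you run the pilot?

Stain the pilot wells with sulforhodamine B (SRB) after reading MUH, before choosing a time. In glioblastoma cells at your dose, MUH barely changes on either day, yet SRB shows up to about half less attached protein at 24 hours and a clearer effect at 48. You could unknowingly sequence substantially affected cultures.

Follow the read immediately with two cold PBS washes, 10% trichloroacetic acid for 30 minutes at 4 °C, and SRB staining. Record both readouts as percentages of time-matched untreated controls. Choose your harvest from SRB, and if it falls beyond replicate scatter on both days, treat neither time as unaffected.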